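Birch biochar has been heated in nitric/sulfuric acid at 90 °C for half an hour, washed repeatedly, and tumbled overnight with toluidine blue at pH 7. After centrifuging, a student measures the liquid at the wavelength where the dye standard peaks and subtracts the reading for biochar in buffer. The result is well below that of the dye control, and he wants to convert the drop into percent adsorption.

The corrected reading depends on both the amount of dye and the position of its band. Model that band as a Gaussian with full width w at half height. If it moves by d without otherwise changing, then

A/A0 = (Cf/C0) × exp[−4 ln 2 × (d/w)²],

where A0 and C0 describe the control and Cf is the residual concentration.

Such heavily oxidized biochar can, despite washing, leach matter that seemingly binds dye and gives a red shift near 35 nm. Taking w = 90 nm for illustration makes the exponential about 0.66, so zero adsorption would look like one-third removal. The blank is already subtracted, and this factor survives.

He must therefore establish that d is zero, especially as little is known about which biochars do this. He should scan the supernatant, matched dye-free leachate and control, compare blank-corrected peak position and shape, and check that dye added to solid-free leachate responds normally. Only then does 100 × (C0 − Cf)/C0 apply. A shifted sample needs another validated assay. Dividing out the exponential is unsafe because binding may also change absorptivity.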